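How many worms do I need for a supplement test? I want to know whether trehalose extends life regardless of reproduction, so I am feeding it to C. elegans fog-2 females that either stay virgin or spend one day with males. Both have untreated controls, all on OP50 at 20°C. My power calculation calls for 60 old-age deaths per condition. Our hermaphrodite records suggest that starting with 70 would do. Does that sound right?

Best answer: People usually add a small margin borrowed from hermaphrodites, but these females need far more. Over half the virgins can rupture through the vulva, while only around 1% dry out on the wall. Mating nearly eliminates rupture, yet even one day with males costs about half through larvae hatching inside the mother. Expect 40–45% to die of old age either way, and start 60 / 0.40 = 150 per condition, plus extras for failed matings. Labs report mixed results, and trehalose could shift things, so first tally losses by cause in a pilot followed until death.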